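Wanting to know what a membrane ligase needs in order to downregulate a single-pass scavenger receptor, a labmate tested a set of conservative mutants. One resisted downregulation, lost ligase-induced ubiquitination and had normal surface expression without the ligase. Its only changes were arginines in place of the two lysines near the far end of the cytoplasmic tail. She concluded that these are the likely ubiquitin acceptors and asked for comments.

Go ahead and report the lysines as likely acceptors, then restore each separately to see whether either suffices. Resistant mutants call for a whole-helix replacement when they lie in the membrane span and are used to claim that its native sequence is required, because substitutions there can disturb an otherwise permissive helix. These changes lie at the far end of the tail, and the helix is untouched. Arginine removes the amino group to which ubiquitin is attached, and the lost ubiquitination fits that ordinary explanation. Her conclusion needs no polyvaline construct.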